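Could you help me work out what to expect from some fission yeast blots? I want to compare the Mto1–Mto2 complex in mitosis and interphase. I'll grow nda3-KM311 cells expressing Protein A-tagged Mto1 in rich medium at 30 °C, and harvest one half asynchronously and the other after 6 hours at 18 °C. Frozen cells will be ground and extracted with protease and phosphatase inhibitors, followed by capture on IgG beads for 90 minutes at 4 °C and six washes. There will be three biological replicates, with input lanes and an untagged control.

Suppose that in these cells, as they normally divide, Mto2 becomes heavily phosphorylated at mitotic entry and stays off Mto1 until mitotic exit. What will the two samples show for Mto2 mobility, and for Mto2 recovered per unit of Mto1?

The arrested sample should show slower-migrating, probably smeared Mto2 in the input and much less Mto2 recovered per unit of Mto1. The asynchronous sample should show mainly faster-migrating Mto2 and strong co-purification.

At 18 °C, nda3-KM311 cells cannot build spindles and accumulate in mitosis, whereas roughly 90% of asynchronous cells are in interphase. A long arrest could exaggerate phosphorylation, but on your premise both phosphorylation and release already occur in normal mitosis, so the arrest enriches for a real state. Your phosphatase inhibitors should preserve it during capture. Any residual Mto2 in the mitotic pulldown will probably be the faster form, largely from cells that escaped arrest.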